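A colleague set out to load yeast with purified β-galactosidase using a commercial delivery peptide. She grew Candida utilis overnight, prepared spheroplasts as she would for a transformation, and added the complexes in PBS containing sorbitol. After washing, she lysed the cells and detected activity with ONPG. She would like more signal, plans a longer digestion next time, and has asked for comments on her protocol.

The digestion should be dropped altogether. Although a 465 kDa tetramer looks too big to pass the wall, Xfect delivers similar activity to intact cells and spheroplasts of this species. A small benefit cannot be excluded, but longer digestion will mostly cost time and weaken cells.

Her most promising change is the buffer, followed by the overnight culture. Young cells in MES can be expected to yield somewhat more than double the activity of the standard PBS procedure.

She should dilute into fresh YPD, regrow, and collect before OD600 reaches 1. The cells should be washed into 10 mM MES, pH 6.0, with no added salt, at 4 × 10⁷ per mL. After complexing 4–5 µg of enzyme with Xfect for 30 minutes at room temperature, she should expose the cells for an hour and rinse with PBS.

Washing also leaves enzyme on the surface. She needs five minutes in 1% trypsin at 37°C and another wash before lysis, plus a peptide-free control. Since strains may differ, she should run PBS alongside MES initially.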